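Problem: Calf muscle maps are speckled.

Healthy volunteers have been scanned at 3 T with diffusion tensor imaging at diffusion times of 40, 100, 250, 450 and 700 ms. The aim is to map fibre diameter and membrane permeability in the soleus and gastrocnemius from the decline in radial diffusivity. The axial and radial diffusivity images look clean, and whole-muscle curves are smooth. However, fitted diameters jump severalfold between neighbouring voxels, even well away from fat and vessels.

Fix: Calibrate free diffusivity, D0, on region-averaged radial diffusivity before fixing it in any voxel. For every volunteer, average over a large muscle region at each time, then fit the random permeable barrier model with D0, membrane time scale τ and membrane density ζ all free.

Express that D0 as a fraction of mean axial diffusivity (AD) at times over 50 ms. Typical values are 0.9 for the fraction and 1.6 µm²/ms for D0. Multiply each person's mean AD by the cohort fraction and hold D0 there.

Limit τ to a window around the regional results, usually 350–750 ms in healthy legs. Generate 100 random dictionaries, each containing 1,000 curves with ζ between 0.1 and 3 and independent noise resembling yours. Assign each voxel the median of its best matches. Diameter follows from a = 2√(D0·τ)/ζ, and permeability from κ = √(D0/(4τ)).

Cause: Quite different pairs of τ and ζ produce almost the same curve, so noise chooses between them.

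Shortcut to avoid: Using AD itself as D0 probably sets it too high. Water then seems more restricted than it is, which lowers diameter and raises permeability. An excess of a fifth can remove a few tens of micrometres, and the τ window will not restore most of that. Do not guess low either, because an equal shortfall inflates diameter far more.

Verification: Rerun at 90% and 110% of your D0. Accumulation of τ at the bottom of its window points to an excessive D0, and accumulation at the top points to an insufficient one. Overlay your histograms on those from randomly drawn parameters, which also look realistic. Keep the free regional fits as a cross-check, since smooth maps can be wrong.

Reporting: Compare muscles by diameter, favouring rankings. Give permeability no physiological meaning, as D0 and the window largely dictate it. The 0.9 fraction lacks histological confirmation, so derive it and the window afresh for new protocols or patients.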